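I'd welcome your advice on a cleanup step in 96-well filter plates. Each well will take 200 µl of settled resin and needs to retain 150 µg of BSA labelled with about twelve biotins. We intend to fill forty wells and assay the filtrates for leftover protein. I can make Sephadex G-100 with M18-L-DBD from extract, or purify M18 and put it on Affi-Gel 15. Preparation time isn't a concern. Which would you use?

Most people would reach for the fusion, expecting its oriented tetramers to capture more. Your wells would then hold only about 100 µg each, letting roughly a third of the sample through. The gel saturates at around 5 nmol of tetramer per ml, so extra extract won't raise that limit.

Amine-coupled M18 binds about twice as much of this BSA per volume, giving you up to about 200 µg per well. What counts is tetramer density multiplied by BSA bound per tetramer, and the agarose's greater ligand load more than offsets its apparently lower efficiency.

1. Purify 10 mg of M18 and exchange it into amine-free buffer.
2. Couple it to 10 ml of Affi-Gel 15, then block and wash. Forty wells need 8 ml, leaving some for testing.
3. Overload one well and a ligand-free well for your planned incubation time. Subtract filtrate and wash protein from input, correct for the blank and measure what elutes.
4. Dispense 200 µl of the M18 agarose per well and apply your 150 µg samples.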